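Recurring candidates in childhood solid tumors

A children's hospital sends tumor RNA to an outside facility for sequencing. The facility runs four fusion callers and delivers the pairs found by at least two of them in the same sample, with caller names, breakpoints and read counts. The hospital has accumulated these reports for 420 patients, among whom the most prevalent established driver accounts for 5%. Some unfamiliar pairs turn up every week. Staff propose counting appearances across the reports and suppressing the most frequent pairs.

The usual approach is to count every appearance of a pair and suppress the common ones. Its weakness emerges when a report from any one caller counts as an appearance, since a noisy program can then give a real driver the frequency of an artifact. These reports, however, contain only pairs on which at least two programs agreed within a sample. A lone program's errors never entered the archive, and the staff can proceed as proposed.

1. Update the reports to one set of gene names, and treat the two orders of a pair as one entry. Leave the accompanying evidence attached.

2. Calculate each pair's frequency as the number of patients whose reports contain it, divided by 420. Count diagnosis and relapse samples from one child only once.

3. Suppress pairs above 10%. This is twice the prevalence of the leading driver, and is a reasonable initial margin. Glance at the callers listed for the suppressed pairs, as programs sometimes make the same error.

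4. Among the remainder, discard likely read-through transcripts from same-strand genes separated by under 200 kb. Require that at least one caller found four or more supporting reads. These checks address false calls too uncommon for the archive to reveal.

5. Exempt established pathogenic pairs from steps 3 and 4. Each already has the support of two callers.

6. Verify the settings with diluted positive material and confirmed patients, removing each patient from the counts during their own test. Run the check a second time without exemptions, and record which rule, if any, eliminates each true fusion. This indicates the risk to drivers not yet catalogued.

The delivered reports are sufficient for this frequency filter. For diagnostic completeness, the hospital should also request a separate list of known pathogenic pairs seen by just one caller, and arrange review of events that few callers detect, such as intergenic breaks and internal tandem duplications. Those additions should stay out of the counts.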